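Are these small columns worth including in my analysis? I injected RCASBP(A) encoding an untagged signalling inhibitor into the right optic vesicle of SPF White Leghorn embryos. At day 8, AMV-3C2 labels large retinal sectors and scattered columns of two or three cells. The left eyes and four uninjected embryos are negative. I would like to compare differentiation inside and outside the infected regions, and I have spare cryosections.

Include them only if they carry your vector's envelope, and apply that test to the large sectors too. AMV-3C2 sees p19 Gag, which endogenous proviruses commonly make in SPF embryos, sometimes in columns just like yours. Expression is patchy and differs between flockmates, so neither the left eyes nor the uninjected embryos clear your right eyes. Staining for p27 would show the same cells.

The endogenous loci are subgroup E, so use chicken antiserum specific to subgroup A envelope. Incubate paraformaldehyde-fixed sections overnight at 4°C, starting at 1:5000, and detect with fluorescent anti-chicken IgY. Support for this antiserum is limited and unpublished, so titrate it on known infected and uninjected tissue. Add a secondary-only slide to reveal the embryo's own IgY. If you can find uninjected Gag-positive tissue, confirm that it is envelope-negative.

Without a good antiserum, hybridize a probe against the subgroup-specific regions of gp85. Draw your boundaries from the envelope signal, and verify separately that those regions express the inhibitor.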